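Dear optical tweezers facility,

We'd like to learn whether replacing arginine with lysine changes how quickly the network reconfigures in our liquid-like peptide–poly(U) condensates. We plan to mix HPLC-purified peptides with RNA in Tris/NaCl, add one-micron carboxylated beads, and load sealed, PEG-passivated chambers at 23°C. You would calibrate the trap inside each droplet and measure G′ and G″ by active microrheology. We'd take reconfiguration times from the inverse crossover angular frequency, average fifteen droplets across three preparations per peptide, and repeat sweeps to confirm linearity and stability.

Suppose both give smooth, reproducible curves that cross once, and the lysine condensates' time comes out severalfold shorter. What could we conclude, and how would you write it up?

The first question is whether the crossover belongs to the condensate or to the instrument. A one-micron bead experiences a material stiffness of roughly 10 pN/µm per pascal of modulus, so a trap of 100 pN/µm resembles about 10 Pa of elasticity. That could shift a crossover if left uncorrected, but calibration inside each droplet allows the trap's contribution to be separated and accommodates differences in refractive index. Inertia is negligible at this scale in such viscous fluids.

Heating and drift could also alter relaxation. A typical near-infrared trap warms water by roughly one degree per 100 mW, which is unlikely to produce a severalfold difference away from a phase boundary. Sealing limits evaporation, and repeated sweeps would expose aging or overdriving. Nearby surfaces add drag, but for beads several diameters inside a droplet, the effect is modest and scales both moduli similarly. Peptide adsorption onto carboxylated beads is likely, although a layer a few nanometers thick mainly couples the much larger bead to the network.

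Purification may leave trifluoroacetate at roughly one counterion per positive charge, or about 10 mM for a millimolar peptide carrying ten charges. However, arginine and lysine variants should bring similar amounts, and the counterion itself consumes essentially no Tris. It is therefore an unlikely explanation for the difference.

The moduli should therefore be trustworthy, but does their crossing report the same motion in both condensates? Its inverse equals the relaxation time for a single Maxwell mode. A peptide–RNA network can also have fast conformational relaxation, and the crossing then depends on how the viscosity is shared between modes.

As an illustration, fix the conformational time at 10 ms and the network time at 200 ms. If the fast mode has a twentieth of the slow mode's viscosity, the inverse crossover is about 180 ms. With equal viscosities it is about 11 ms. Both cases give smooth curves that cross once, and their network times are identical. Replacing arginine with lysine could plausibly shift that balance, so a severalfold change in crossover need not mean faster reconfiguration.

The stated result supports only a shorter crossover time. Before writing more, fit both moduli simultaneously to two Maxwell modes, testing against one with residuals and an information criterion. Report both times and the viscosity ratio, with uncertainty across preparations. Conclude that lysine networks reconfigure faster only if their slow time is well constrained by the measured frequencies and clearly shorter.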